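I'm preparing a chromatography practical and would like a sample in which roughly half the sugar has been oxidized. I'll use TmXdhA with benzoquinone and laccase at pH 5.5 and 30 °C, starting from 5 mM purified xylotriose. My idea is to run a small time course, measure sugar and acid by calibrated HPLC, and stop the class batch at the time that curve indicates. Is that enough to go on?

Yes, it is. Individual curves mislead with TmXdhA when several chain lengths share a reaction, because the longer ones then get ahead by more than the constants suggest. Your only substrate is xylotriose, so no other sugar competes and its own curve is the right guide. Run the pilot with the same concentrations, enzyme doses and mixing as the class batch. Sample at 1, 3, 7 and 24 hours, add a point near half conversion if needed, and stop your batch at the time you read from the curve.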